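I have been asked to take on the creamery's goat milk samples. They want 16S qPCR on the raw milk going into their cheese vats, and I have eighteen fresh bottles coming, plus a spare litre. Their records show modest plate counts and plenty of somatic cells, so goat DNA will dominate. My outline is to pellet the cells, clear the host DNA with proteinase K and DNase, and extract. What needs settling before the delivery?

Casein is the first thing to deal with, because spinning plain milk would pack it down with my bacteria. I will put 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into each 45 mL of milk, mix, and then spin for 20 minutes at 13,000 × g and 4 °C. I want to see a pellet without curds.

Could I just give the pellet a quick EDTA soak instead? Having enough chelator would not make that equivalent. In host-depleted cow's milk preparations, that shortcut leaves only about a quarter to a third of the 16S signal, probably because remaining casein gets in the way of proteinase K.

That estimate has slender support even for cows, and I cannot assume it holds for goats. The spare litre will therefore go into replicate preparations with each order, alongside blanks. I will dilute the templates to look for inhibition and convert the Ct gap into a signal ratio with (1 + E)^ΔCt, using my assay's efficiency for E. All eighteen bottles will then get one procedure.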